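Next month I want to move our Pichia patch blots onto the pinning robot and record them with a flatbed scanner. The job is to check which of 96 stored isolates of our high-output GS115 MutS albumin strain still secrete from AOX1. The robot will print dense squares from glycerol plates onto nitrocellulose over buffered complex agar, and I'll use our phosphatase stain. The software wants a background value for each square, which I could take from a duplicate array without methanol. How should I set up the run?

The background value is the choice that matters. Dense patches of this kind of strain can stain as darkly with no added methanol as with 1%, and neither a robot nor a scanner changes what is on the membrane. Subtracting the duplicate could mean subtracting albumin from albumin, so a perfectly good isolate would score near zero.

I need cells that cannot make the product. I'll get an empty-vector transformant of the host and reserve several positions for it on every array, printed at the same density. With darkness measured so that more stain gives a larger number, my calculation will be:

Score = darkness of the isolate − mean darkness of the empty-vector squares on that membrane.

That addresses whether staining is specific. To see whether the methanol-free duplicate has any use as a negative, I'll do the following.

1. I'll print three identical arrays, one over inducing agar and two over 0% agar.
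2. I'll leave one 0% plate next to the inducing plate, and seal the other and incubate it well away from methanol.
3. I'll wash off the cells and stain the three membranes together.
4. I'll photograph them early and late, then make the final scan.
5. I'll inspect the empty-vector squares first. Faint late color is expected from host phosphatases, but dark squares mean I must fix the background before scoring.

An isolate that rises above empty vector only on the inducing plate can use omission of methanol as a control. If it also rises on the adjacent 0% plate, but not the distant one, I'll suspect vapor. If it rises on the distant plate, the signal needs no added methanol and that control is out. An early gap that closes later tells me the stain is saturating.

Dark squares don't guarantee product in liquid culture, so I'll shortlist isolates clearly above the spread of the empty-vector squares and run Westerns on their supernatants.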